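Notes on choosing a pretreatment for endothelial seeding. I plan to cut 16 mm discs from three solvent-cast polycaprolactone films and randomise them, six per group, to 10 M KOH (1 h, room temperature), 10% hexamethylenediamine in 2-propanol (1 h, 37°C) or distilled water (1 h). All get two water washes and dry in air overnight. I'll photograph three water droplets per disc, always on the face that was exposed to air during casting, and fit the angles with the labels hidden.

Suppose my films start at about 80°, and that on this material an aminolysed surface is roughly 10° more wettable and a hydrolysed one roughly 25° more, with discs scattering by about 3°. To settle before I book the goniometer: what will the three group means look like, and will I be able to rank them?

Polycaprolactone is a fairly hydrophobic polyester, and both reagents work by opening ester bonds near its surface. Hydroxide leaves carboxylate and hydroxyl groups. The diamine attaches through one end as an amide, leaving a hydroxyl on the cut chain and a free amine at its own other end. These polar groups let water spread and lower the contact angle, while an hour in distilled water does essentially nothing.

Could the diamine simply fail to react, leaving me measuring unmodified polymer? That would take badly degraded reagent or conditions far too mild. A 10% solution is roughly 0.9 M, a huge excess over the accessible esters, 2-propanol wets the film well, and an hour at 37°C is an ordinary aminolysis treatment for this polymer. Only the outermost layer has to react to affect a droplet. I have no reason to expect failure, and a shift smaller than the one from KOH is just what I am already allowing for.

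The means should therefore be about 80° for water, 70° for diamine and 55° for KOH. I will average the three droplets on each disc, so each group has six values. With a scatter of 3°, the standard error of a group mean is about 1.2°, and that of a difference between two means is about 1.7°. The smallest gap, 10° between water and diamine, is nearly six times that, and the 15° gap between diamine and KOH is nearly nine times. Even individual discs should rarely overlap between groups. Randomising the discs and always measuring the air face will keep differences between films and faces from favouring any treatment.

I will be able to rank them clearly, with KOH the most wettable, diamine next and water the least. Six discs per group is enough, so I can book the goniometer.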